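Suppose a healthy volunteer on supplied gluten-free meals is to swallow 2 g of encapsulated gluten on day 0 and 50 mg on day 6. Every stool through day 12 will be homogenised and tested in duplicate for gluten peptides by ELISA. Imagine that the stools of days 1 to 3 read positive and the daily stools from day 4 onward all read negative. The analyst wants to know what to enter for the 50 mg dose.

Peptides left from an earlier dose can add positive stools to a series, but they cannot take any away. The entry follows from that.

1. Write the peptide content of a stool after day 6 as T = A + B, where A comes from the 2 g and B from the 50 mg. Neither can be below zero.

2. A can vanish for several days and return at about a week, at a size typical of B. A positive T on day 7 would therefore say nothing certain about B. If it were the only one, the entry would be "indeterminate, possible carryover".

3. Here, however, T is below the assay limit L throughout the small dose's provisional window, days 6.5 to 9, and beyond.

4. Since B ≤ T and T < L, it follows that B < L, whatever the first dose contributed. There is no positive to assign.

Such a result is compatible with a swallowed capsule, as ELISA misses a single 50 mg dose in roughly one healthy adult in four. The ordinary reading holds, and the analyst enters "not detected".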